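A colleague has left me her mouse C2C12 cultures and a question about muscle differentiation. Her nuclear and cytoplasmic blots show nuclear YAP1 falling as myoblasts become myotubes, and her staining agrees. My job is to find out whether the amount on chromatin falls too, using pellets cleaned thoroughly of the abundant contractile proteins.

Normally I'd just wash the pellets harder, but that could strip YAP1 too. Her ordinary fractionation stands for localization because imaging agrees. Had nuclear YAP1 blotted as soluble, I'd suspect washout. For chromatin, I'll crosslink living cells with 1 mM DSP for 30 minutes, quench with Tris, and remove actin and other background using 6 M guanidine. After PBS washes, DTT will release the retained YAP1. Evidence comes mostly from human cells, and labs' results vary without explanation, so I'll check against uncrosslinked dishes and fresh staining.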